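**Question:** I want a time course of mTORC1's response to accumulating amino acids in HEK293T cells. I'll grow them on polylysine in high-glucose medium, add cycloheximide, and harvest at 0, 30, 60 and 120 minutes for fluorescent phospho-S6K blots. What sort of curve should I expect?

**Best answer:** You are producing one change with a treatment that makes others at the same time. When several can move the readout, the curve combines them without showing which did what. Plant biologists face this ambiguity when repeated iodide doses, meant to remove peroxide from petals, also raise the superoxide signal by an unknown mechanism.

In your cells, amino acids will accumulate while unstable proteins disappear, including inhibitors of mTORC1. Phosphorylation will probably climb, but calling that climb nutrient sensing could overstate the response.

NPRL2, part of the GATOR1 complex that holds mTORC1 back, falls quickly in cycloheximide. When tagged and overexpressed it halves about every 15 minutes, so much could be gone by your first treated sample. How much activation this causes is unknown.

I would starve for 50 minutes and add amino acids directly, building the time course around a 10-minute harvest. If you keep the drug, sample at 0, 5, 10, 15 and 30 minutes, and look for amino acids and phosphorylation rising before NPRL2 falls. Without that window, label the curve a response to translation inhibition.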